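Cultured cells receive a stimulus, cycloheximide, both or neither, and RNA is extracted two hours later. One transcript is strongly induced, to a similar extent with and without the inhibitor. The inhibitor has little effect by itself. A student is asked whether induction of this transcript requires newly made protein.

**Is the transcript immediate early?**

Its class is unresolved. A transcript can lose 20–80% of its induction at one hour and recover by two, possibly because cycloheximide also prevents synthesis of feedback repressors.

**Doesn't the inhibitor-only control settle it?**

No. That control cannot show what the drug does to a response already under way.

**What would decide it?**

Find when the transcript first rises, then repeat all four treatments at that time and later. Inhibition consistently below 20% supports immediate early status. Early inhibition of 20–80% indicates probable second phase, whatever happens afterward.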